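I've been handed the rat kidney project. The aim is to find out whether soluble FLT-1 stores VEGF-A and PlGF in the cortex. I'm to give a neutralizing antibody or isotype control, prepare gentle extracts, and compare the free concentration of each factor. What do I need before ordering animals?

I need to know what this antibody can release, or an unchanged concentration won't exclude a store. With mouse FLT-1-Fc preloaded on plates, one antibody cuts VEGF-A signal and spares PlGF-2 signal. Whether the leftover is on receptor or plastic remains open, and rat proteins could differ.

I'll load each rat ligand onto receptor-Fc and Fc-only wells, add kidney-level antibody or isotype with ligand maintained, wash, and subtract Fc-only readings. If most of the corrected signal goes, I'll order animals. If it stays, I'll try knockdown or assay complexes.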